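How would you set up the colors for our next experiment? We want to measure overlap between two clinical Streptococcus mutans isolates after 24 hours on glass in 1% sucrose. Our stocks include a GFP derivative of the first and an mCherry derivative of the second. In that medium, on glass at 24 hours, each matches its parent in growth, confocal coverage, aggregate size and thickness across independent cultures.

A fixed color for each isolate raises the question of whether you'd be seeing the organism or an effect of its tag. An mCherry construct can clump one S. mutans isolate without disturbing another, and the cause is unknown. It misleads people when the labeled strain differs structurally from its parent and nobody has looked.

Your confocal comparison already answers that, for these exact derivatives under the conditions you'll use. Growth alone wouldn't have done so, but you have the architecture too, and there is no need to build more strains.

Use the stocks you have. Grow them alone and mixed 1:1 at the same total inoculum, and measure overlap through the stacks, inspecting side views as well as projections.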